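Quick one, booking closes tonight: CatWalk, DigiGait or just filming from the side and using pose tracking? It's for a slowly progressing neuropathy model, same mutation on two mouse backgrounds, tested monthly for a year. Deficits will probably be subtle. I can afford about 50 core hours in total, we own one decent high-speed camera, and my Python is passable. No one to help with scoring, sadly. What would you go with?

I'd book CatWalk, provided the numbers fit. Its print area, contact and timing measures suit neuropathy, and it doesn't depend on treadmill compliance, which can differ between backgrounds and decline with age.

Fifty hours gives you about four per month. Allow 10 to 15 minutes per mouse, so roughly 16 to 20 mice after setup, plus time to correct paw labels. Ask whether analysis is billed. With mutants and littermate controls on both backgrounds, you'll probably need at least 40 to 48 mice, which means quarterly sessions at best.

If monthly gait data are essential, as your plan suggests, use your camera instead. Build a narrow, clear corridor with a 45 degree mirror underneath for simultaneous side and bottom views. Film at about 200 frames per second and train DeepLabCut or SLEAP on a few hundred frames covering both coat colors. Expect a few weeks of setup, after which scoring is largely automatic. You also gain toe clearance and ankle angle, which can reveal early foot drop. DigiGait is best only if matched speed is your priority and both strains will run.

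For tonight, reserve CatWalk for baseline, six and twelve months, and film monthly. Collect three to five uninterrupted runs per mouse, and adjust for speed and body weight, since both can swamp a subtle deficit. Check each background's controls at baseline before fixing your outcomes, because some strains, such as A/J, step irregularly even when healthy, which could hide a small loss of coordination.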